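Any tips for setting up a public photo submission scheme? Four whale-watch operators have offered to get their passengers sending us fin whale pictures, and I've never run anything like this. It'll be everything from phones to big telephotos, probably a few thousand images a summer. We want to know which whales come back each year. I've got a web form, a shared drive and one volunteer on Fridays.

I'd build the scheme around the boats' guides, since they can spot passengers with good photos and log where each whale was seen. Try it with one operator for two weeks before adding the rest.

- Put a QR code on each boat, with example shots of a side-on dorsal fin and the right-side blaze and chevron. Make clear that no photo justifies a closer approach.
- Ask for up to five original files per whale, because messaging apps strip detail and timestamps. Accept phone pictures, but expect most identifications from telephotos.
- Limit the form to date, boat, departure time, email, credit name and permission to use and share photos for research. Check that it takes large files without a login.
- Have crews log times and positions, including trips without whales, so you can allow for effort.
- Keep originals untouched in folders by date and boat, with one spreadsheet row per whale per trip.

Expect roughly 200 images each Friday. Have your volunteer grade focus and angle first, then match only the best of each whale, with you confirming every match and new animal. Add new whales only from good photos, or duplicates will depress your return rate. If a backlog builds, leave matching until winter or approach a regional fin whale catalogue.

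Tell contributors which whale they saw, as a few keen regulars will probably supply your best material.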